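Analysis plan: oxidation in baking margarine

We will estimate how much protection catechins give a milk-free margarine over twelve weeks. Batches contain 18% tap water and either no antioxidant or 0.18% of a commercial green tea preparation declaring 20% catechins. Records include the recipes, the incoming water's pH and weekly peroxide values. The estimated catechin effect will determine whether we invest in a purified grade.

Attributing the whole peroxide difference to catechins could confuse their effect with that of acidity, which alters metal solubility and catechin stability. The preparation may carry stabilising acid, leaving the pH two or more units below what catechins imply. Evidence across brands is lacking, so we will first measure our powder at 10 g/L in process water.

If the pH falls, we will add extract-free batches acidified to the same value and estimate protection against those. We will not assume that purified catechins would reproduce either that pH or that protection.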